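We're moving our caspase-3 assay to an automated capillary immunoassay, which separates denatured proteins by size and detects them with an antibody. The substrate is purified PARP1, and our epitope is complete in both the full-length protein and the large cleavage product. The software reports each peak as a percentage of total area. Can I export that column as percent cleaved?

Check it against a Coomassie gel first. On Westerns of purified junctophilin-2 digests, forms sharing an entire epitope can give very unequal signals, and I wouldn't assume PARP1 in capillaries is exempt.

Split dilutions of one partial digest between instrument and gel. Divide stain intensities by each form's calculated mass, and compare the product-to-intact ratio with the peak-area ratio. A mismatch would make another antibody worth testing. Export the percentages if the ratios agree, and otherwise report only how each individual peak changes between reactions.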